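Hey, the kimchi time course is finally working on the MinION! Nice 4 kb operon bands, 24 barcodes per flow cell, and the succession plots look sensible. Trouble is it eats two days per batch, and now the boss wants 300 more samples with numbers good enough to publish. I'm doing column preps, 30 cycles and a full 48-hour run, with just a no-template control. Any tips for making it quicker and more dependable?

I'd move to plate-based extraction, 96 barcodes and shorter runs. That fits 300 samples plus controls into four batches. Kimchi communities are simple, so 10,000 to 20,000 filtered reads per sample is usually plenty. Subsample your existing data to see where the profiles stabilise, and check how soon your runs reached that depth, allowing for four times as many barcodes. Stop when the weakest samples hit the target, which may well be overnight. A nuclease wash lets you reuse the flow cell, though you should change barcodes or check for carryover.

Use a 96-well magnetic bead kit with brief, consistent bead beating, since lactic acid bacteria are tough to lyse but harsh beating shears operons. Strain out the cabbage, then pellet and wash the cells to remove salt and inhibitors. If you only have a few batches' worth of budget for new kit, columns are fine, just slower. Either way, compare a dozen old samples under the new protocol, then freeze it.

Try 22 to 25 cycles with a long-range, high-fidelity polymerase and 1 to 10 ng of template, to reduce chimeras and bias. Keep the lowest cycle number that gives enough product from your day-zero samples, which have the fewest bacteria and the most plant DNA. Clean up with 0.6× beads, quantify by fluorescence and pool equal amounts.

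For publication, add an extraction blank, a whole-cell mock community and one repeated kimchi sample to every plate, alongside your no-template control. Randomise time points and treatments across plates so that batch effects can't mimic succession. Have at least three independent fermentations per condition, since repeat samples from one jar aren't biological replicates, and keep the basecalling model and database fixed throughout.

Operon profiling can miss even an abundant genus despite good depth, inflating the others' shares. This may not affect your setup, so check before scaling up: confirm that every mock member appears, ideally using kimchi strains, and run short-read 16S on DNA from those dozen samples. Without independent confirmation, report zeros as "not detected", even for genera seen at other time points.

Finally, reads only give proportions. If you want to claim that something grew or declined, add 16S qPCR or a cell spike-in before extraction, and record pH as you sample.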